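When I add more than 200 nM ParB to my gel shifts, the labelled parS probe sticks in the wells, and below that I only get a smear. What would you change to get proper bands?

My best bet is that your specific complex falls apart during the run, giving the smear, while at higher concentrations ParB piles onto flanking DNA and forms networks too large to enter the gel. I'd first add competitor DNA and run a colder, gentler gel.

- To suppress nonspecific binding, start with 50 ng/µl poly(dI-dC) or sonicated salmon sperm DNA, added before the protein. Keep the probe at or below about 1 nM if your label allows. If it is several hundred base pairs long, try a 40 to 60 bp duplex containing the complete site, provided your parS is that compact.
- To preserve the complex, use a pre-run 5 to 6% polyacrylamide gel at 4 °C and about 10 V/cm, and keep the run short. Try 0.5× Tris-borate with 2 mM magnesium and no EDTA in both gel and tank. Load with glycerol alone, putting the dye in a spare lane.
- To limit protein aggregation, spin the stock at top speed for ten minutes in the cold. Bind for 20 minutes at room temperature in 20 mM Tris pH 7.5, 150 mM KCl, 5 mM magnesium chloride, 1 mM DTT, 0.1 mg/ml BSA and 5% glycerol.

For a quick diagnosis, run 300 nM ParB with 0, 10, 50 and 200 ng/µl competitor, using both parS and a scrambled probe. If competitor clears the wells and leaves a band only with parS, use that dose for a twofold protein titration from 10 nM to 1 µM. If the wells stay full, suspect aggregated protein and clean it up by gel filtration.

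The type of ParB matters too. P1 ParB binds much better with IHF and its full site, while CTP-dependent clamps slide off short linear probes, so leave CTP out for now. If the smear survives all this, the complex is probably too short-lived for a gel, and I'd measure binding by fluorescence anisotropy.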